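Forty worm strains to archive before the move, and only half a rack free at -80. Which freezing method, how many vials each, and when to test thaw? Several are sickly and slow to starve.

I'd use soft agar freezing, with two vials per strain at -80, because you can scoop out a test sample without using up a vial. Eighty vials fit in one 81-place box, though splitting the duplicates between two boxes lets them travel separately. Liquid freezing in 15% final glycerol is better for a backup in someone's nitrogen tank.

1. Start the sickly strains today, on four or five thinly seeded 6 cm plates with plenty of founders, so the food runs out sooner. Two or three plates will do for healthy strains.
2. Harvest when freshly starved and full of L1s and L2s, which survive best. Freeze in batches as they become ready.
3. Wash off in S buffer, chill for 15 minutes, and mix with an equal volume of soft agar freezing solution melted and cooled to 50°C.
4. Dispense 1 ml per vial and freeze in a foam box at -80 overnight for slow cooling.
5. After about a week, scoop a little onto a seeded plate, keeping the vial on dry ice. Pass a strain once survivors produce progeny with the right phenotype.

Give poor survivors a third vial, and try to leave three weeks for refreezing. Keep plates of everything until a test thaw after the move, and transport the vials buried in dry ice.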